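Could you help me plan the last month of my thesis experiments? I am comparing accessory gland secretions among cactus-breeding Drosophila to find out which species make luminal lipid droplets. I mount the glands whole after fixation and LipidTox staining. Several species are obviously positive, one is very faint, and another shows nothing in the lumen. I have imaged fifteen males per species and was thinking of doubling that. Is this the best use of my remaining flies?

Spend those flies on cutting open glands from the faint and dark species. The wall of a fixed gland can keep dye from the secretion, and this can differ between close relatives. Thirty males with an impermeable wall would look just as convincingly negative as fifteen. Treat both species as unresolved. Your clear positives need no further proof.

First, collect mature virgin males and prepare an intact reference set. Use 20 minutes in 4% paraformaldehyde, followed by an hour in LipidTox diluted 1:50 in PBS.

Second, view the lumen with bright-field and differential interference contrast (DIC) optics, ideally in some living glands too. Crowded globules that take no stain hint that dye is being excluded, but their appearance cannot establish that they are lipid.

Third, and most importantly, nick the epithelium of additional fixed glands so that the staining solution meets the secretion directly. Image close to the cut, after checking in transmitted light that the contents have stayed put. Cut one of your positive species in the same session to make sure droplets survive the procedure. Do not use detergent or solvent as a shortcut, because you could extract what you are looking for.

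Fourth, give another opened set an hour in LysoTracker Deep Red at 1:100. This guards against one dye failing, although it is not specific for lipid.

Then score each species. Call it present if luminal structures take the neutral lipid stain in either preparation. Call it absent only when exposed secretion takes neither dye and DIC reveals nothing resembling your positives. Anything contradictory, or negative but never opened, is unknown.

In the thesis, show all four observations for both species and describe other luminal material separately. Word any absence as "no detectable neutral lipid structures", because polar or finely dispersed lipid is not excluded. There is too little evidence to predict whether cutting will change your answer.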